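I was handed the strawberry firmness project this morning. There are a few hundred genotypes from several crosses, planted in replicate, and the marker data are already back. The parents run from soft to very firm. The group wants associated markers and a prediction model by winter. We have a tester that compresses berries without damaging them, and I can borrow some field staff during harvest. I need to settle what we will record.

My instinct is to trust the tester's continuous numbers, but objectivity doesn't guarantee genetic signal. Trained people scoring skin and flesh separately can capture much more. Perhaps compression muddles the tissues together with size and turgor, though that is unproven. Some loci may push skin and flesh in opposite directions, so one overall hand score won't do either.

I'll make two nine-point scores primary and teach everyone the same thumb rub for skin and squeeze for flesh. We'll take three ripe primary or secondary berries per plot, compress them first and score them that day, logging assessor and date.

Each trait gets its own model, with genotype fixed and assessor and date random. I'll check those random terms and block by likelihood ratio, then weight the adjusted means by replication.

What would persuade me to stop scoring? Mere correlation wouldn't. The tester must match the scores in about 100 random 80:20 prediction splits and in heritability, Vg/(Vg + Ve/r), from genotypic variance, residual variance and replicate number. The evidence favoring hands is thin, so I'll run both checks.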